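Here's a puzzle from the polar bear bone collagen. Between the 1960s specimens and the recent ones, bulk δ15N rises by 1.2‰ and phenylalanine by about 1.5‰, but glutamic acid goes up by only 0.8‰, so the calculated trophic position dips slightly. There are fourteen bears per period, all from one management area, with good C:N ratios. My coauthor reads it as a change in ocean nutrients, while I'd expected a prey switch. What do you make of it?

Your coauthor's reading fits better. Phenylalanine mostly tracks the food web baseline, and its rise is enough to explain the whole bulk shift. The 0.7‰ narrowing against glutamic acid is only about 0.1 of a trophic level, and may be noise with fourteen bears per period.

I'd consider the explanations in this order:

- The local baseline rose, through changes in nitrate supply, nutrient use or denitrification. Archived ringed seals or bivalves from the area should show the same rise.
- The bears or their seals now feed in waters with a higher baseline. Local bivalves would then be unchanged, and capture locations or tracking may show the move.
- The bears switched to prey at a similar trophic level but from another food web, which this calculation would miss. Bulk δ13C could help, after a Suess correction of very roughly 1‰, and essential amino acid δ13C would be more informative.

First, put a confidence interval on the change in glutamic acid minus phenylalanine, allowing for age and sex, and see whether lysine rose too. If the periods were run separately, rerun a few of each together, because good C:N ratios cannot exclude a batch offset.

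If that holds up, report a higher baseline with little evidence of trophic change, and leave nutrients as the likely cause until you have independent baseline samples.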